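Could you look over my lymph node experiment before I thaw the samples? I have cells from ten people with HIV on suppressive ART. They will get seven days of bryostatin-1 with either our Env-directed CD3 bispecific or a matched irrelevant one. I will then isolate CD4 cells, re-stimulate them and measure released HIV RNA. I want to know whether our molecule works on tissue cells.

Give each donor two more arms, vehicle and bryostatin alone. A PKC agonist can itself lower the later RNA response, leaving your molecule little to remove, and a matched control cannot reveal this. The evidence is thin, so measure it directly. Divide agonist-only RNA by vehicle RNA, and flag drops beyond replicate variation using a rule set before viewing the active arm. Then compare active with control, reporting everyone together and by flag. No difference in a flagged donor leaves killing unresolved. In an unflagged donor with ample control signal, it counts more strongly against your molecule.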